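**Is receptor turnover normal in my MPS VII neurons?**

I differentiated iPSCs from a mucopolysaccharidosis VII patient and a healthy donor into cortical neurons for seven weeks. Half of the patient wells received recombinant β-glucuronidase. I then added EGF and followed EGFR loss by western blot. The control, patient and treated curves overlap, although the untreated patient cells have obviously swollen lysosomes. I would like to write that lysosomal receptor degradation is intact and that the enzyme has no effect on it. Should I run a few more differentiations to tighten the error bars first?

**Best answer**

A receptor's disappearance from a blot reflects its whole journey through uptake, sorting, delivery and proteolysis, and that journey differs between receptors. MPS VII neurons can clear EGFR normally while failing to clear the coxsackievirus and adenovirus receptor (CAR), and enzyme replacement can correct that failure. More EGFR replicates would reveal neither the defect nor the rescue, so spend your next differentiation on a second receptor.

1. Pair EGFR with CAR, whose uptake depends on lipid rafts, actin and dynamin. Trigger it with recombinant canine adenovirus type 2 fiber knob protein.
2. Test both in control, patient and treated patient neurons. Add progenitors to examine stage dependence, but keep the neurons, because patient progenitors can degrade both receptors normally.
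3. In separate wells, bind EGF or fiber knob at 200 ng/mL for 15 minutes at 4°C. Switch to ligand-free medium at 37°C.
4. Harvest at 0, 0.5, 4 and 24 hours for EGFR, and at 0, 0.5 and 2 hours for CAR. These are progenitor conditions, so adjust them until control neurons show clear loss, roughly half or more for CAR.
5. Blot and calculate percent remaining as 100 × (receptor/actin at time t) ÷ (receptor/actin at baseline). Compare your groups separately for each receptor.
6. Co-stain each receptor with LAMP1 to check lysosomal delivery. Surface labeling and a lysosomal inhibitor control help separate failed uptake from failed digestion, while LC3-II gives a separate readout of treatment response.

If only CAR persists, report a cargo-selective endolysosomal defect and say whether enzyme restores its loss. The evidence for this pattern is narrow, and entry route is an unproven explanation, so confirm it in another patient line or an isogenic pair if you can. For now, write only that EGFR degradation is preserved.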